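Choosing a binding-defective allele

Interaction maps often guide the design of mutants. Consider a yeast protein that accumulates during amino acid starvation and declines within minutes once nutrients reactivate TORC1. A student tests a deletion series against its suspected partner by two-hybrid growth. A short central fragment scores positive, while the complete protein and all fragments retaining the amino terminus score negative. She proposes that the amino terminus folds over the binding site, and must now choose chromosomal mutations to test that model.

The choice of mutations depends on whether the negative constructs were present in the cells. An amino terminus that directs proteasomal destruction on nutrient agar would produce the same map as one that obstructs binding.

The series should therefore be repeated on agar supplemented with 75 µM MG-132, 0.003% SDS and 0.5% DMSO. MG-132 restrains the proteasome, and SDS allows uptake by a conventional reporter strain. This takes priority over inhibiting TORC1, whose activity is needed for the colonies being scored. Growth-permitting rapamycin doses may leave turnover intact.

Each construct is spotted in tenfold dilutions beside positive and negative controls, with parallel DMSO/SDS plates and plates selecting only for the plasmids. After three days at 30°C, drug-dependent reporter growth of the longer constructs favors instability and weakens the case for mutations based on folding. Continued failure is informative only if immunoblots show that those constructs accumulated. Because the conditions are not widely validated and many proteins are stabilized, an in vitro binding assay should precede strain construction.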